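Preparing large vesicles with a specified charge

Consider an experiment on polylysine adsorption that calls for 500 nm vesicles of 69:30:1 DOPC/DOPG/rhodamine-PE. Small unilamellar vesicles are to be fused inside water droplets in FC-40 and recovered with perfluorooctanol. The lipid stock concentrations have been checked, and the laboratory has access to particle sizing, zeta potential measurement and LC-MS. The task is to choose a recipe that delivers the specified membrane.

A film mixed at the target ratio will give too much DOPG. During droplet fusion and release, DOPC and rhodamine-PE are carried through only about one third as efficiently as DOPG, with loss to the oil the suspected cause. A 30% DOPG film may therefore give vesicles that are more than half DOPG. Steps 3 and 4 address this error and matter most.

1. Make a pilot. Combine small vesicles at 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize for three minutes at about 29,000 rpm, then release. Reserve some starting vesicles.

2. Confirm fusion. A population below 200 nm points to unfused vesicles, which can result from too little Krytox and Mg²⁺ or too much lipid for the droplet surface. At 13,000 rpm, use about 3 mM lipid.

3. Measure retention. Obtain LC-MS signals S, each divided by its internal standard, for the input and product. Calculate qᵢ = Sᵢ(product)/Sᵢ(input), then rᵢ = qᵢ/q(DOPG).

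4. Work back from the targets tᵢ. The starting fractions are xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). If r is one third for DOPC and dye, 69:30:1 becomes 207:30:3, or 86.25% DOPC, 12.5% DOPG and 1.25% dye.

5. Prepare neighboring recipes, such as 9% and 16% DOPG, alongside it. Count the vesicles, because halving the starting DOPG can roughly halve their number.

6. Verify each product by LC-MS. Comparing zeta potential with extruded standards in the same buffer gives supporting evidence only, since residual surfactant or Mg²⁺ may affect it. Do not calibrate lipid content against the fluorescence of the starting vesicles, which would understate DOPG about threefold.

The one-third figure comes from a single formulation, and the corrected recipe remains a prediction until step 6 confirms it. Recalibrate whenever the lipids, surfactants or droplet size change. Where composition is more important than diameter, choose extrusion.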